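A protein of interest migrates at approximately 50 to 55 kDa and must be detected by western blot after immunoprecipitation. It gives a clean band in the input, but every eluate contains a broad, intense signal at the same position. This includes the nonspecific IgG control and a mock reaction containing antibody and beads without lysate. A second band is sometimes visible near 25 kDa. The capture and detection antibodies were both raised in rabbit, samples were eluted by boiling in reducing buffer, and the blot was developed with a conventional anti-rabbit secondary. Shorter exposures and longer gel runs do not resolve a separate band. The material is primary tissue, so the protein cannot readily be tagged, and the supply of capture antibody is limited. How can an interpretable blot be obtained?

Switch to a conformation-specific anti-rabbit secondary, such as TrueBlot or VeriBlot. Your current secondary detects the capture antibody's heavy (50 kDa) and light (25 kDa) chains, whereas these prefer native IgG. Boil thoroughly with fresh reducing agent, and test on leftover eluates to save antibody. The no-lysate lane should become blank.

If signal persists, there are three good alternatives:

- A light-chain-specific secondary leaves 50 kDa clear, although sensitivity can be lower.
- A primary from another species, with a cross-adsorbed secondary, avoids detecting rabbit IgG. So does conjugating your detection antibody directly to HRP.
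- Crosslinking the capture antibody to the beads and eluting in 0.1 M glycine, pH 2.5, leaves most IgG behind. Try this last and at small scale, since it can reduce binding.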